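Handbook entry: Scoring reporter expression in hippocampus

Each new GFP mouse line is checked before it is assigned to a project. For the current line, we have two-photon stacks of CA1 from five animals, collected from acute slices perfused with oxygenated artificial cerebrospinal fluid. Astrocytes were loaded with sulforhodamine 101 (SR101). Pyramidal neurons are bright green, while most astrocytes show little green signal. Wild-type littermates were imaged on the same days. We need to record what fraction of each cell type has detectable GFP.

Score these stacks directly. Bright neurons beside dim astrocytes call for an extra check when the signal comes from anti-GFP staining of aldehyde-fixed brain. There, fixation probably hides epitopes, so astrocytes that contain GFP can appear empty. Such sections should be heated before blocking (0.1 M Tris, pH 8.0, with 50 mM glycine, at 80°C for 15 minutes) and compared with unheated neighbors.

Acute slices are alive, and their signal is GFP's own fluorescence. With no fixative and no antibody involved, there is nothing to unmask.

1. Confirm that laser power and detector gain matched between animals, because a shared threshold requires comparable images. The settings must be sensitive enough to record dim cells.
2. Use the same depth range in every stack, below the cut surface. Damaged cells can lose GFP, and scattering weakens deep signals.
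3. Outline astrocytes in the SR101 channel, and identify pyramidal somata by their shape and position as unlabeled profiles in the cell layer. Hide the green channel so that brightness cannot influence selection.
4. Set a green threshold for each cell type from the wild-type slices. This accounts for autofluorescence and any dye bleed-through.
5. Measure within each soma in single optical planes, since projections can superimpose bright dendrites on an astrocyte.
6. Divide the GFP-positive cells of each type by all identified cells of that type. Report one value per mouse for each type, because slices from one animal are not independent.

If the astrocytes remain near background, record the line as having mainly neuronal detectable GFP in CA1.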